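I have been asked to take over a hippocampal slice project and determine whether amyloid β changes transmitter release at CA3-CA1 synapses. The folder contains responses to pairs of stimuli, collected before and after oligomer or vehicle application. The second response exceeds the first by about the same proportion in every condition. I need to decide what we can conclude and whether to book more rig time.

These traces report glutamate release through AMPA receptors, so the paired-pulse ratio (PPR) reflects both sides of the synapse. More release usually lowers it. However, if oligomers desensitize receptors beforehand, the second response might lose less to desensitization, hiding that fall. I therefore cannot read our flat ratio as unchanged release. Nor can I assume a direction, since release can rise at 10–20 nM and fall around 400 nM.

My first booking should be the microscope. FM1-43 unloading or pHluorin imaging will measure release without involving those receptors, and will carry more weight if the recordings disagree.

Then I will do the supporting work:

1. I will give both groups 100 µM cyclothiazide to block desensitization, with identical solvent and timing. Because it can affect release and inhibition, I need time-matched slices without it to distinguish its effect from drift.
2. I will wait at least 10 minutes for stable responses, watching for population spikes.
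3. I will collect baseline pairs at several intervals, including 25 and 50 ms, add oligomers or vehicle with the drug still present, and repeat after 30 minutes.
4. I will divide mean second slope by mean first slope and compare the change between groups. A falling PPR with a growing first response supports more release, and the reverse supports less.
5. In separate slices, I will add cyclothiazide after oligomers or vehicle. I will directly test ΔPPR(vehicle) − ΔPPR(oligomers), where Δ is the change cyclothiazide causes. Masking predicts a positive value, with greater response growth in treated slices.

I should stay cautious, because the masking idea has not been replicated and cyclothiazide moves PPR differently in different labs. Unless it raises PPR in my controls, my data will not support that explanation. For now, my summary will say that altered release remains possible.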